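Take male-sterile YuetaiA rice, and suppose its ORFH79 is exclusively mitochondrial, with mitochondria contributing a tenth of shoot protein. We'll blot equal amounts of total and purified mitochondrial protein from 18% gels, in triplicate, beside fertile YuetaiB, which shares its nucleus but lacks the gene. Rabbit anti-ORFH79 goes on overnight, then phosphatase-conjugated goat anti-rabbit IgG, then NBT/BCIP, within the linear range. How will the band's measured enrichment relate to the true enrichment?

I start with where the protein sits. If all the ORFH79 is in a compartment holding a tenth of shoot protein, pure mitochondria contain ten times as much of it per microgram. Contamination lowers that, so a preparation that is 80% mitochondrial protein is truly enriched eightfold.

Following one molecule through the work, I see it either denatured promptly in the total extract or carried through a few hours of grinding and centrifugation. That wait could expose it to proteases, but it is a small membrane-associated protein sheltered inside a cold organelle. Halving the apparent enrichment would require losing half of it relative to other mitochondrial proteins, which seems unlikely in an ordinary cold isolation. It then meets SDS and a gel well suited to its roughly 9 kDa size. Some may pass through the membrane during transfer, so I would use 0.2 µm pores, but a similar fractional loss from both lanes cancels in the ratio.

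I also wonder whether the goat secondary could bind a rice protein at the same position. A background band as strong as the real one in the total lane, and absent from mitochondria, would halve the measured enrichment. However, YuetaiB shares the nucleus and receives the same antibodies, so such a band should appear there too. To fool me, it would have to be specific to the sterile line and also match ORFH79 in size, which is a remote coincidence. Blank YuetaiB lanes at that position would settle it for practical purposes.

With equal loading and both bands in the linear range, I expect the background-subtracted ratio to track the true enrichment within ordinary blotting error. That means about tenfold for very pure mitochondria, proportionately less for a less pure preparation, and no corresponding band in YuetaiB.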